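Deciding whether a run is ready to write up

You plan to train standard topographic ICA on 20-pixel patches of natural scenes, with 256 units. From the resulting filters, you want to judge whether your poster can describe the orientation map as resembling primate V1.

Most people color the grid and look for domains. Those domains vanish in visual space, so fit Gabors and plot well-fitted units at their receptive-field centers, unsmoothed, with cyclic orientation colors. Test neighbor similarity against shuffled orientations, then repeat for density-matched synthetic domains with V1-like size and scatter. Scrambling alone can't rule out the model, since V1 isn't established to keep its domains either. Reserve judgment if the synthetic map doesn't clearly beat shuffling. Otherwise, pursue the V1 comparison only if your model clusters comparably.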